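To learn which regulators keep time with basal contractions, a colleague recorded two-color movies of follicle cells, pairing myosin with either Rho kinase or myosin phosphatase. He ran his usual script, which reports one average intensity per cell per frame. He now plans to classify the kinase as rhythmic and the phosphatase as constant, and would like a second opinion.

The script cannot justify calling the phosphatase constant everywhere. A cell average detects protein entering the imaged plane, which is why it works for Rho kinase. Phosphatase mainly shifts within that plane toward accumulating myosin, leaving the average almost untouched.

He should add a local measurement. After registering each cell on its centroid, he should find the brightest medial patch in the time-averaged myosin channel and fit a small square inside its half-maximum contour. The square must stay put relative to the cell, since picking bright pixels afresh can manufacture correlations. He should extract both channels from the square and the full outline, correct bleaching, and divide each trace by its mean.

The comparison decides the classification. Oscillation at both scales suggests net recruitment, while oscillation in the square with a flat total suggests redistribution. Simply excluding junctions is insufficient, because most of the dimming area remains included. No best square size is established, so he should try several and adopt the smallest that gives a stable delay between channels.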